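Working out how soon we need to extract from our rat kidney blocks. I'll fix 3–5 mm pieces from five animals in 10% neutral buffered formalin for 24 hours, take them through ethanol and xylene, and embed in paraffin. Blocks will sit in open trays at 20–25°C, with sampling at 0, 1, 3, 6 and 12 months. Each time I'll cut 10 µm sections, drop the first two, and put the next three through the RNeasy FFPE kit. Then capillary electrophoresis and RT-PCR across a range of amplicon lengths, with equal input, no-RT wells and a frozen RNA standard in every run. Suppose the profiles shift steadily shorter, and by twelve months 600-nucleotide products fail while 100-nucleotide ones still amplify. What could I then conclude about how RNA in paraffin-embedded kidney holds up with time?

Let's start with what we're measuring. Electrophoresis reports the lengths of recovered RNA, while RT-PCR needs a stretch free of breaks and blocking formaldehyde adducts. Adducts alone could spoil long products, but steadily shortening profiles point to real fragmentation too. Fixation damage is already present at time zero, the frozen standard tracks assay drift, and the no-RT wells expose DNA posing as surviving short targets. If storage did nothing, we'd see similar profiles and the same amplicon limit throughout.

Could air and light be creating a damaged skin that we mistake for ageing of the block? We discard 20 µm and sample the next 30 µm, so we are near the face. To mislead us, though, damage would have to be largely confined to that layer. Room light is weak at the wavelengths RNA absorbs, and we remove the most exposed material. Oxygen and moisture have months to diffuse well beyond 50 µm, so they are part of the storage condition we're testing. Some depth gradient is possible, but it is unlikely to explain the whole trend.

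We could conclude that RNA recoverable from these kidney blocks fragments progressively during open storage at 20–25°C. Provided 600-nucleotide products worked initially, that capability is lost within a year, while 100-nucleotide targets remain detectable, though not necessarily at unchanged copy number. For long targets, we should extract promptly, at the latest by the last time point at which they amplified reliably. For detecting short targets, twelve months is workable. Sealed or refrigerated blocks may last longer.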